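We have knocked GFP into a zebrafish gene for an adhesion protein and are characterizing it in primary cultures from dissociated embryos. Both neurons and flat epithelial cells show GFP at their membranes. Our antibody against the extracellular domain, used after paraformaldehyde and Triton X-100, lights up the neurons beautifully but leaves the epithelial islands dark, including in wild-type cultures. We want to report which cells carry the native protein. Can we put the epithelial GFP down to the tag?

Test the staining order before blaming the tag. Fixation can prevent detection in one cell type while sparing another, so your neurons do not validate the epithelial negative. Basigin in fly larvae behaves this way: neurons stain after fixation, but the epidermis stains when antibody is applied alive. That evidence is qualitative and concerns one antibody, so yours needs its own check.

Your extracellular epitope makes this possible. Incubate living wild-type cultures with primary in detergent-free saline for 15 minutes at room temperature, trying 1:100 initially. Rinse in PBS three times for 3 minutes, fix in 4% paraformaldehyde for 18 minutes, then block and add secondary.

Set up four conditions, pairing antibody-first or fixative-first staining with either Tween-20 or Triton X-100 after fixation. Detergent is a separate variable, and the rat Basigin antibody reportedly needs Tween-20. Add no-primary coverslips, keep exposures equal, and judge each condition on the epithelial islands.

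A border pattern matching the knock-in would support native expression. Continued darkness would leave the question open, because live labeling misses intracellular and inaccessible protein.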